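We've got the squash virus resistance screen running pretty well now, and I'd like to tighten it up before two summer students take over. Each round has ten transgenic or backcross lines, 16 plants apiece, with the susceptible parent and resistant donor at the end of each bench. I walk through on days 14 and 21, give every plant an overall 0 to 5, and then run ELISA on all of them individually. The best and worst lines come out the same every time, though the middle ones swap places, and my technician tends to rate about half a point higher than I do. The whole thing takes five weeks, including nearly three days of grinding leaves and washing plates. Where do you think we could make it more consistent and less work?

I'd cut most of the individual ELISAs and give the students a photographic scoring key. The screen already separates good lines from bad, and the middle ones probably swap because they are too similar to resolve with 16 plants.

- Run ELISA on four pools of four plants per line, which takes you from 160 samples to 40, plus controls. Use equal punches from the same young leaf position on day 21. Pools hide variation between plants, so freeze a spare sample from each and test individually for promising or segregating lines.
- Build the key from two or three photos per grade, with concrete definitions such as "mosaic without distortion." Have everyone score the same 30 plants independently and settle disagreements before starting.
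- Use coded labels and have one person score each whole block, so that a half-point difference between raters cancels out of line comparisons.
- Arrange four blocks, each with four plants per line and one pool from each group. Randomize the controls among them, since bench ends often differ in light and temperature.
- Standardize inoculation with one batch of stored infected tissue, propagated afresh on the same schedule each round, and a fixed dilution and seedling stage. Repeat any round in which fewer than about 90% of susceptible controls become infected.

Before changing anything, try it on your old data. Average the ELISA readings in fours and see whether you would have kept the same lines, then confirm with real pools for one round, because one strongly infected plant can dominate a pool. Also check whether day 14 alone gives the same decisions. If so, you could finish a week earlier, though I'd keep day 21 for finalists to catch delayed infection.

If you need infection status for every plant, tissue blots of cut petioles avoid grinding altogether, provided your antibody works on membranes. Otherwise, collecting straight into bead mill tubes will save the students the most time.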